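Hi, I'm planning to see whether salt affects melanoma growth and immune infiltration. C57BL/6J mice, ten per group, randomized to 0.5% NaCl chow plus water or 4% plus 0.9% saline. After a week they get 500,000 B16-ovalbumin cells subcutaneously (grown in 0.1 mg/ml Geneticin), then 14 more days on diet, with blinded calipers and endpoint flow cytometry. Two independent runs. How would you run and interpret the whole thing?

My first thought is whether both arms really carry the same antigen. Geneticin selection ends at injection, so ovalbumin expression can drift, but both start from the same cells and spend the same time without selection. To distort the comparison, salt would have to change expression substantially and directly within two weeks, and I see no particular reason to expect that. If stronger immunity removes more ovalbumin-positive cells in one arm, that is part of the diet's effect, and would probably narrow the difference.

Next I wonder whether salt changes intake. These mice will drink more, but generally tolerate this regimen for three weeks. Undereating enough to slow tumours should show in body weight and food consumption, so I would track both and use otherwise matched chow.

I also need to consider the flow denominator. If one arm has smaller tumours, total leukocytes could fall while their density rises, and necrosis can alter recovery. I would therefore weigh tumours, keep the tissue-to-enzyme ratio constant, add counting beads and examine infiltration against tumour size. That affects interpretation of the immune data but leaves the growth comparison intact.

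I would run it as planned, with several cages per diet, injecting one washed, antibiotic-free suspension alternately between arms. I would measure every two days once tumours are palpable, using length × width²/2 and preset humane endpoints, then model log volume with mouse, cage and run accounted for. On day 14, I would stain for viability, CD45, CD4, CD8, FoxP3, NK1.1, CD11b, Ly6C, Ly6G and F4/80, plus a SIINFEKL tetramer, and report both percentages and cells per gram. A repeated difference in mice of similar weight would show that salt affects B16-OVA tumour development. Accompanying immune changes would suggest a mechanism, which depletion experiments could then test.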